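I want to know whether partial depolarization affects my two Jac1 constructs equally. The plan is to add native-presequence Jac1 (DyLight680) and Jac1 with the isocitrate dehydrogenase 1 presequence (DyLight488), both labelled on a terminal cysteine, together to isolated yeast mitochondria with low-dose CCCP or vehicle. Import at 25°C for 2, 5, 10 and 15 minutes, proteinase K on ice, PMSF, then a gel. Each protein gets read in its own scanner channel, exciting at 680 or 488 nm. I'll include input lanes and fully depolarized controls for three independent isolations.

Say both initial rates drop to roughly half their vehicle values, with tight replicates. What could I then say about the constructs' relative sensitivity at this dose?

Let's write two ratios on the board, each construct's rate with CCCP divided by its own rate with vehicle. Dye brightness, labelling efficiency and scanner gain cancel within each ratio. The solvent is matched, the channels are well separated, and ice, proteinase K and PMSF act on both proteins in the same tube. The fully depolarized lanes account for precursor that survives digestion without import.

What else might the dyes do? They differ in size and charge, and each is tied to one presequence, so a dye could conceivably alter voltage dependence. But the potential acts chiefly on the N-terminal presequence, after which the ATP-driven motor pulls in the rest. A terminal label retained in the mature band is at the C-terminus and crosses last. To create a false match, the dyes would need a sizeable effect that also happened to cancel a real presequence difference, which is unlikely.

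What else might CCCP do? It dissipates the pH gradient and can lower matrix ATP, slowing the motor that both constructs use. That would have to become the main limitation to hide a presequence difference. At a low dose in ordinary ATP-supplemented import buffer, reduced potential is the likelier cause.

We also have each precursor acting as a competitor for the other. Near saturation of the import sites, their rates could become coupled. However, the mixture is identical in both arms, and a more voltage-sensitive construct should still generally lose ground. Meanwhile, mixing guarantees that both experience exactly the same depolarization.

So, using background-subtracted slopes from the early linear points, we can say that the two constructs are about equally sensitive to this CCCP dose, each losing roughly half its import rate. The uncertainty on the two ratios tells us how small a difference could remain. Their absolute rates, and their responses at other doses, need not match.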